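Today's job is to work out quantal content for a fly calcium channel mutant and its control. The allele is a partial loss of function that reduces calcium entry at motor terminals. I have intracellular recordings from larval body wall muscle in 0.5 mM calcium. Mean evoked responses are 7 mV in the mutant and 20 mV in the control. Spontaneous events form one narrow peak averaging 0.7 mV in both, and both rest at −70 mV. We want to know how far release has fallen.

Can the mean mini stand for one vesicle here? It becomes a poor unit at hyperexcitable terminals, such as those with gain-of-function channels, where spontaneous events probably contain several vesicles and can stay enlarged even in tetrodotoxin. For such a line I would lower calcium until most stimuli failed and use the first peak of evoked amplitudes.

This allele reduces calcium entry, though, and its minis have the same size and narrow distribution as the control's. Nothing is inflating them, so I'll use the ordinary ratio with q = 0.7 mV.

I still need to allow for nonlinear summation, especially in the larger control response. The formula is m = V/[q(1 − V/D)], where V is the mean evoked amplitude and D is reversal minus resting potential. Taking reversal as about 0 mV makes D 70 mV. That gives roughly 11 vesicles for the mutant and 40 for the control, so release has fallen by about 70%. For the figure, I'll repeat the calculation for each muscle with its own values and then average by genotype.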